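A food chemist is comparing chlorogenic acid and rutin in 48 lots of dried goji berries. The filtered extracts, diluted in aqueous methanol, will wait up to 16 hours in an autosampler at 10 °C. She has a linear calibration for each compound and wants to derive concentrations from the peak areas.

Keep the tray at 10 °C and apply the ordinary calibration. The needle samples only liquid, so area = b + k × C × f, where b and k are the calibration intercept and slope, C is total concentration, and f is the fraction dissolved. For very apolar carotenoid esters, chilling can lower f hour by hour, probably through crystallization, which calls for 20 °C and an antioxidant. These analytes, however, are polar phenolics that stay dissolved in cool aqueous methanol. Thus f = 1, and C = (area − b) / k.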